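Seeing bacteria grow with a mutated biotin-making enzyme, a hasty reader would call the altered residue unimportant. It may actually be central to catalysis: the cells need only traces of biotin, and plenty of feeble enzyme supplies them. Generous conditions can make a badly impaired reaction look healthy.

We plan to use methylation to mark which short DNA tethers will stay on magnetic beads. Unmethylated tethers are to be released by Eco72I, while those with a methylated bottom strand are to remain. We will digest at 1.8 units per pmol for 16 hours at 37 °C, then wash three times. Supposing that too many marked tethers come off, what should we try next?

This sorting also expects one small change to give an all-or-none result, while allowing a weakened reaction ample opportunity.

| Growth test | Bead sorting |
|---|---|
| Mutated residue | Single methyl group |
| Abundant enzyme | Long digestion |
| Mutation seems harmless | Methyl seems missing |

We might wrongly blame the oligonucleotide supplier. Yet in solution, this dose and time let Eco72I cut roughly half of correctly hemimethylated DNA, whichever strand is marked. Fully methylated DNA resists.

Lowering the enzyme level fixes the growth test, but here it could leave unmarked tethers attached. Try methylating both strands instead. Because beads may change the response, test unmethylated, both hemimethylated and fully methylated tethers, and choose conditions that release the first completely while retaining the last.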